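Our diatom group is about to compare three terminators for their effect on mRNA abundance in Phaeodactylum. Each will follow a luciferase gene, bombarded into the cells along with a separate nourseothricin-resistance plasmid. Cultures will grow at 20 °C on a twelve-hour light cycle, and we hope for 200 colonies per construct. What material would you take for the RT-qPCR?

Notice that passing your selection does not require a cell to make the thing being measured. Any sample gathered that way may be padded with non-producers, and with enough padding, background accounts for most of each reading and pulls comparisons toward equality.

Your survivors need only the resistance plasmid, while the reporter may be absent, broken or silent. Combining them blindly could make a good terminator look ordinary. The precedent is Chlamydomonas, where unscreened transformants often mostly fail to express, and pooled RNA can conceal differences evident by luciferase. Even there, findings are mixed and dilution is a probable cause only, so you will have to establish whether diatoms behave similarly.

Choose your material after measuring reporter activity in equal numbers of random clones, starting at about 160 per terminator. Correct for wild-type signal and chlorophyll, and record the share above background. Where that share is high for all three, pooling everything is reasonable. If it is low, take the five strongest from each, check them again after expansion, and combine equal cell numbers for DNase-treated RNA. A pool is one biological sample, so repeat with independent bombardments. Present the fold changes as differences among the strongest clones, and tabulate the share expressing separately, since a terminator can alter that too.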